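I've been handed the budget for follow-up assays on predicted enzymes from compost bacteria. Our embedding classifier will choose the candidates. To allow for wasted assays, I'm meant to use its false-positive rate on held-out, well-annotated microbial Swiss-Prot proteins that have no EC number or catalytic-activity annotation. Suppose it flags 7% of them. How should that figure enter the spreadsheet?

First I need to grade those held-out negatives against today's records, with the scores out of sight. Only about 60% of proteins picked this way have backing for a noncatalytic role, and some have catalytic annotations, so 7% isn't automatically the error on true nonenzymes.

I'll pull names, families, EC numbers, reactions, catalytic Gene Ontology terms and cautions. My ordered rules must catch pseudoenzymes, inhibitors and noncatalytic subunits before trusting a name. Explicit catalysis goes under enzyme, strong hints under likely enzyme, a supported noncatalytic job with no catalytic evidence under nonenzyme, and anything unclear under uncertain.

Then I'll list each grade's size and average probability, and recount the flagged fraction without the two enzyme grades. If it falls materially, my planning figure leans on doubtful labels. I still couldn't treat the smaller number as the true rate, since sorting records assays nothing. Nor can I deduct the roughly 15% expected to have explicit or suggestive annotations, which would take me below zero.

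I'll enter 7% as "positive calls among proteins lacking enzyme annotation" and finish the grading before costing any plates.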